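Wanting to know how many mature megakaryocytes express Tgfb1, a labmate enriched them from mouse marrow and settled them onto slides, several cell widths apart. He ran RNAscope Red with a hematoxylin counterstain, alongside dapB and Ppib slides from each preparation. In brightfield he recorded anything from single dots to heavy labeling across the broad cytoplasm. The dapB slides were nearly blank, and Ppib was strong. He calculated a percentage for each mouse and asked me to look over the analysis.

His brightfield scoring is appropriate. This stain gives misleading negatives in intact marrow, where small cells with scant cytoplasm are packed so closely that their dark nuclei obscure the dots. Such sections need a second look through a TRITC/Cy3 filter, under which the red product fluoresces. His slides, however, hold very large cells lying several widths apart. Their cytoplasm is open to view, and even single dots are visible, so he has no reason to add that imaging.

I went through the ordinary procedure with him.

1. Confirm that Ppib shows preserved RNA and that dapB shows little background in every preparation. His controls meet both conditions.

2. Sample fields in a fixed pattern, keeping magnification and illumination the same for test and control slides.

3. Select intact megakaryocytes by size and nuclear shape, regardless of how red they are. Leave out torn cells and debris.

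4. Count the dots in each selected cell, and record merged clusters as heavy labeling.

5. Derive the positive cutoff from dapB, for instance the lowest dot count reached by fewer than 1% of control cells. Describe test cells beneath it as "not detected".

6. For each mouse, divide the positive megakaryocytes by all megakaryocytes scored and multiply by 100. Check that shifting the cutoff by a dot does not alter the conclusion.

7. Present the percentages separately from labeling strength, with representative images and controls. Because the assay uses enzymatic amplification, depth of color is only an approximate guide to transcript abundance.

His conclusion applies to the megakaryocytes he isolated and leaves open which other marrow cells express Tgfb1. That matches the question he asked, so I told him to write up the counts he has.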